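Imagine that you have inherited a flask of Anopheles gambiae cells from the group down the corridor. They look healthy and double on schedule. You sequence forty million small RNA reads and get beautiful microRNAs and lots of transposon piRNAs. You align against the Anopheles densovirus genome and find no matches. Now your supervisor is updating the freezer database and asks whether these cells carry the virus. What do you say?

You say, "I don't know yet, and I'm going to test them." Your library shows what the cells' silencing pathways have processed. One infected stock can be full of densoviral piRNAs while another of the same line, also infected, makes no viral small RNAs at all. The evidence is too thin to say how common that is, but your flask could be such a case.

Those beautiful microRNAs only tell you that the library worked. Another forty million reads won't find RNAs that don't exist, and infected cells often grow perfectly well.

So first, and above all, harvest your own stock for a direct test. Somebody else's positive result for this line is only a reason for suspicion.

Second, extract total RNA, make cDNA with random primers, and run PCR for two viral amplicons and a host ribosomal protein gene. Include a known positive and a blank.

Third, find out what you are amplifying, because this virus's DNA can follow the RNA through extraction. Compare an untreated aliquot with one given DNase and one given RNase. If the band survives DNase and disappears without reverse transcriptase, you have transcripts. If it survives RNase, you have DNA, which you can check by PCR on a DNA extract.

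Fourth, should any viral reads turn up, plot them by position and strand, keeping 18–23 nucleotides apart from 24–32. A 21-nucleotide peak on both strands suggests processed double-stranded RNA. Antisense piRNAs from one patch might come from a fragment integrated in the host genome.

Fifth, make sure that your two amplicons agree. An integrated fragment can amplify too, so if you suspect one, put primers outside that patch.

Finally, give infection and small RNA response separate database entries. Today you write "undetermined; no viral small RNAs detected." A confirmed positive changes the status to infected. Only a controlled negative test earns "virus not detected."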